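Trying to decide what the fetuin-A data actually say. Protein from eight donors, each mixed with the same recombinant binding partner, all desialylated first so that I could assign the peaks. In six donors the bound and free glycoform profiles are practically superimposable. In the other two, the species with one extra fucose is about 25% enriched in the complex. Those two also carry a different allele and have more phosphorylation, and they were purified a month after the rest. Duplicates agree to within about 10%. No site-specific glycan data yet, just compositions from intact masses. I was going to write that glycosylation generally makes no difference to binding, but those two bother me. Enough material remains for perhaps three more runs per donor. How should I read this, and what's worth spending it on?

Your data show little glycoform preference after desialylation in six donors, with a possible fucose preference in two. They can't support "glycosylation makes no difference", because you removed sialic acid, which could affect binding itself or alter the effect of fucose.

The 25% enrichment is suggestive against 10% repeatability, but allele, phosphorylation and purification batch are completely confounded. First, recheck the assignments at no cost. Fucose and hexose differ by 16 Da, as do the two common fetuin-A alleles, and two phosphates nearly match one hexose.

I'd spend the material this way, starting with the two unusual donors and two typical ones, run together:

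- Use one run on untreated protein, assigning peaks with help from your desialylated spectra. If it is too crowded, isolate the bound and free fractions, then desialylate them for readout.
- Use one on desialylated, phosphatase-treated protein, confirming phosphate removal. Loss of enrichment implicates phosphorylation, while persistence leaves allele, batch or fucose position.
- Keep the third to repeat whichever result matters most, saving a few micrograms for glycopeptide LC-MS to locate the fucose.

Separating allele from batch ultimately needs both genotypes purified side by side. For now, write: "After desialylation, six of eight donors showed no detectable glycoform preference. Two showed modest enrichment of a fucosylated species, of unresolved cause."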